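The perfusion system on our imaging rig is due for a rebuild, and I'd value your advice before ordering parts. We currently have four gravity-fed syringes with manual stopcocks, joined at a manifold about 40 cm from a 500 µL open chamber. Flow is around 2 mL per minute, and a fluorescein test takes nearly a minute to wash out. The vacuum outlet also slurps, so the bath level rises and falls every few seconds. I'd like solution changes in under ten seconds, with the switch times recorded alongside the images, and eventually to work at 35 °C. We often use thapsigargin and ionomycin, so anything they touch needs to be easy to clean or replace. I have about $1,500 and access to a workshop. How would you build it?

I'd move the manifold to within 2 to 3 cm of the bath and cut the working volume to about 100 µL with a narrow, diamond-shaped insert. Your present chamber needs about 45 seconds for 95% exchange even with ideal mixing, whereas 100 µL at 2 to 3 mL per minute needs six to nine.

Keep gravity feed and add four normally closed pinch valves (roughly $450). Drive them with an Arduino and a MOSFET board with flyback diodes ($100), logging valve changes against the camera's exposure pulses.

Allow $300 for the chamber, spare manifolds and PTFE tubing, with silicone only at the valves. Thapsigargin and ionomycin linger in plastics, so give them disposable lines with a separate inlet, and machine spare chamber inserts from ethanol-tolerant material.

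To stop the slurping, put a beveled suction needle in a separate downstream well and add a vacuum bleed valve, so it sips air and liquid continuously.

Reserve the remaining $650 for a used inline heater and controller, choosing the smallest dead volume. Prewarm solutions to limit bubbles and measure temperature at the cells.

Repeat the fluorescein test with the heater fitted. If exchange is too slow, a multibarrel outlet about a millimeter from the field can switch in a second or so.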